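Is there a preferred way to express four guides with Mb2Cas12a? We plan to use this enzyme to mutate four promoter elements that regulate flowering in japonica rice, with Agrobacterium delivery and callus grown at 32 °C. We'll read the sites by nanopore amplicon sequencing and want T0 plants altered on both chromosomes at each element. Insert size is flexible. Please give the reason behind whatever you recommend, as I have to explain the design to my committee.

Most people would first try a compact array behind a strong promoter, since Cas12a processes its own guides. However, an array with ribozymes only at its boundaries can edit stable rice lines poorly, even from a separate Pol II promoter.

Begin instead with a guide-only maize ubiquitin cassette in which hammerhead and HDV ribozymes bracket each crRNA. This gives close to complete biallelic editing of four targets with LbCas12a, and it also works with Mb2Cas12a.

Tell your committee that the justification is empirical. The dedicated promoter and individual ribozymes do better together than either does alone, but why is unknown. That ordering rests on one guide set, and labs' results disagree, so test it with your enzyme.

Clone your four spacers in both formats and transform them concurrently, collecting 30–60 independent lines per format. Use your reads to find the percentage biallelic at every element. If both disappoint, examine single guides, the nuclease and the temperature. Go with the bracketed guides if they are plainly better, or the compact array if it is at least as good.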